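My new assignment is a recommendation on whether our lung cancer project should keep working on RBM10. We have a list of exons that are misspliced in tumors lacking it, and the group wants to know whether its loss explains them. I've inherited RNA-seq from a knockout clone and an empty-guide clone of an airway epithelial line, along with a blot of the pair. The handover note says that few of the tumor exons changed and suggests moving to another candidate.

Dropping RBM10 would rest entirely on a null, so I need to know how big a loss these clones represent. The blot has no parental lane. If the control came out of selection with a small fraction of the usual protein, it could still give that band, and I'd be comparing little with none. At a third of normal, I'd see a third of a linear effect and perhaps nothing at exons with a threshold. Tight replicates wouldn't warn me.

First, and before any reanalysis, I'll thaw the parental line and culture it with the knockout and every control clone we have. They all go on one blot with a twofold ladder of parental lysate and a loading marker. Nothing is induced in this system, so I'll simply harvest at matched density.

Second, I'll choose the controls that sit near parental expression and collect RNA from them, the knockout and the parent. If the inherited control is low, its hits remain useful as candidate sensitive exons, but its misses can't count against RBM10.

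Third, I'll score each tumor exon as included/(included + skipped), since junction counts alone also move with gene expression.

Fourth, I'll run RT-PCR on several established RBM10 targets. A lone responder might just be the exon that needs the least protein.

Fifth, I'll re-express RBM10 in the knockout at rising doses until it matches the parent. If the parent splices differently from both clones, this should tell me whether dosage or some other clonal change is responsible. I'll also give parental cells a short siRNA treatment, because weeks of selection leave time for compensation.

Sixth, I'll fit the recommendation to the dose. If controls match the parent, known targets move and the tumor exons ignore both knockout and knockdown, I can support moving on, at least in this cell model. Today I can only write, "These clones differ little at the tumor exons, but we have not yet shown that they model loss of a normal amount of RBM10."

I shouldn't presume the control is weak. The precedent is one cell line, and even there low dosage wasn't proven to have hidden an effect. Still, one blot costs much less than abandoning the right gene.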